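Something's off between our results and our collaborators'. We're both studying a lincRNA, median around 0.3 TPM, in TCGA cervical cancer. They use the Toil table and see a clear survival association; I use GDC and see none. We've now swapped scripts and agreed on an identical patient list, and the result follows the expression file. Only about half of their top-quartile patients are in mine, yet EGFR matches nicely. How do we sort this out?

Most likely, the pipelines assign different reads to your lincRNA. At 0.3 TPM, a few reads can reshuffle patients, while abundant EGFR barely notices. There are three causes to check:

1. The gene models may differ. Toil uses GENCODE v23 and current GDC uses v36, and lincRNA exons often change between releases. Compare both in IGV by Ensembl ID, which is the quickest check, and favor the model that read coverage supports.

2. Ambiguous reads are handled differently. Toil's RSEM distributes them probabilistically, whereas GDC's STAR counts discard multimappers and reads overlapping two genes. Look for repeats, paralogs and overlapping genes. If only Toil's values track a paralog or neighbor, the survival signal may belong to that gene.

3. Counts may be too low to rank reliably. If most patients have fewer than about ten raw reads, quartiles are largely noise. Plot the two measurements against each other, matching aliquots where possible, and calculate their Spearman correlation. Convert both to log2(TPM + 1) first, since Toil's 0.001 offset exaggerates differences near zero, though this won't change anyone's quartile.

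Then z-score each within your shared patients and fit identical continuous Cox models. Compare the hazard ratios per standard deviation and their intervals, since significance in only one doesn't show that the estimates differ.

If that doesn't settle it, quantify unique, nonoverlapping exons using recount3 coverage, or GDC BAM slices if you have access. Agree on the regions before looking at survival again. Report both original results with their correlation, and call the association pipeline-dependent until it holds in an independent cohort, ideally by RT-qPCR.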